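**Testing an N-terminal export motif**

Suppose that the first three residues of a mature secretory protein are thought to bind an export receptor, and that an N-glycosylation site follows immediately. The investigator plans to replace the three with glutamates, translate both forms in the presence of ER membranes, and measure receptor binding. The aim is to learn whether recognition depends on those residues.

Attributing weaker binding straight to the motif may confuse two changes, since an unaltered sequon does not ensure glycosylation. When Cab45 is translated with semi-permeabilized human cells, this replacement prevents glycan addition while signal cleavage continues. The effect is not universal. Growth hormone with two glutamates at its start is still glycosylated at an engineered fourth-position site in human cells. Laboratories also differ in their findings, so each new mutant needs examining.

Treat the translations with proteinase K to identify membrane-enclosed protein, reserving an untreated portion. After inactivating the protease, run wild type and mutant on one long gel, each with and without PNGase F. Wild type must move down for the test to count. If the mutant moves equally far, it has its glycan. If it moves less or stays put, and the digested forms align, it has been cleaved but lacks a glycan.

A mutant shown to retain the glycan can be compared with ordinary wild type. In every other case, change the acceptor asparagine to glutamine in both and measure binding with that pair.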